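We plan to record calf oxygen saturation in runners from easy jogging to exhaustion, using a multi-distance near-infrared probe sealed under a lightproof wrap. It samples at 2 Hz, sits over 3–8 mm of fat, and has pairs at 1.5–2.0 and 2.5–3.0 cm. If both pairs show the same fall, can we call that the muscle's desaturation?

Stray light is the usual worry, but your wrap takes care of it. I would look at what your confirmation leaves unchanged, since any fault there survives into both results. In flies, a genetic switch can disturb behaviour even after being rebuilt and moved, because every version keeps the same DNA fragment.

Both your light paths keep the fat. Its saturation changes less than muscle's, so the falls could match and both be too small. That probably happens in the thigh, and the calf needs its own check.

Agreement therefore can't show that dilution is slight, even in lean runners. The slope calculation cancels thin absorbers such as pigment, but not millimetres of fat. Measure thickness under each probe and regress each pair's fall on it. Compare total hemoglobin too. Higher values at the long pair would suggest layering, and if falls shrink with thickness, report them as probably attenuated.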